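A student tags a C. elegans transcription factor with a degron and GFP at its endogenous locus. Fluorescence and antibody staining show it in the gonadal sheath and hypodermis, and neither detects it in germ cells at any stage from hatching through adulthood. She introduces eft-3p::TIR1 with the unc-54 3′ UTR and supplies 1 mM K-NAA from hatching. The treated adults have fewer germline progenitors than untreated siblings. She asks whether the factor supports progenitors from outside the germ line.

**Question 1. When would this driver give a misleading answer, and does that apply here?**

It can mislead when the tagged protein is present in both soma and germ line. Despite its somatic design, it can strongly deplete germline protein under auxin, so a defect arising within germ cells may be credited to other tissues. One must then measure the target in germ cells and compare germline-only with single-tissue somatic depletion. The evidence for this is narrow and results differ among labs, so anyone with such a protein should check their own strain.

Here, two methods show the factor to be absent from germ cells throughout treatment. TIR1 has no germline target to remove, so the ordinary reading holds.

**Question 2. How should she complete the experiment?**

First, she should grow synchronized tagged worms with and without TIR1, each with and without K-NAA. The worms lacking TIR1 reveal effects of the compound itself, and the untreated driver worms reveal any degradation that occurs without auxin.

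Second, she should image sheath and hypodermal nuclei with fixed settings to confirm depletion. The fraction remaining is (test − background)/(reference − background). The reference comes from tagged worms without TIR1, and the background comes from driver worms without the tag.

Third, she should count progenitors at the same developmental stage in all four groups, blind to treatment, and repeat on independent days. She does not need a sun-1p::TIR1 strain.

**Question 3. What can she conclude if the factor is depleted and the compound alone has no effect?**

She can conclude that the factor supports germline progenitors non-autonomously, because removing it from somatic cells changes cells that do not contain it. She cannot yet name the responsible tissue, since eft-3p acts broadly. Sheath depletion with lim-7p::TIR1 would be a sensible next experiment if she wants that detail.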